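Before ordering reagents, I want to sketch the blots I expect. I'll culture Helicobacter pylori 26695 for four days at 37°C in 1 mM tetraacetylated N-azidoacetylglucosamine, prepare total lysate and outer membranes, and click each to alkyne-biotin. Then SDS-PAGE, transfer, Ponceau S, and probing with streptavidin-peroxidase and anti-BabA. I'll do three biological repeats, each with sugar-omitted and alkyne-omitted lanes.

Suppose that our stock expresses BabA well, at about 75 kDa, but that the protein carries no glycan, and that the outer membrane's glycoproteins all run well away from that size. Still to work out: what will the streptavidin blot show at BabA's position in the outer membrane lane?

The O-antigen of H. pylori lipopolysaccharide contains N-acetylglucosamine, and outer membranes are rich in LPS, so some streptavidin signal could come from something other than protein. To affect this prediction, however, it would have to run at 75 kDa. This organism's LPS runs mainly as a ladder or smear below roughly 50 kDa, with core species near the dye front, so any label it takes up should sit well beneath BabA.

I therefore expect no distinct streptavidin band at BabA's position, only ordinary lane background. With no glycan, BabA has no sugar chain to carry the azide, and no glycoprotein migrates close enough to lend it a signal.

The sketch for all three repeats has a strong anti-BabA band at about 75 kDa in the outer membrane lane, aligned with a gap on the streptavidin blot. Labelled bands should appear elsewhere in that lane and in the lysate, and disappear when sugar or alkyne is omitted, confirming that labelling worked. Ponceau staining and anti-BabA should look alike across labelled and control lanes.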